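Dear student,

A large change in one part of a system looks small once it is combined with parts that behave otherwise.

In fruit fly follicle cells, an enzyme gathers rhythmically at the patch where the cell contracts. Averaged over the cell's base, its signal seems steady, because the patch gains what the surroundings lose. A small measuring box on the patch reveals the pulses.

Psychologists measure learning by how much people slow down when a practised sequence of cues is replaced. People soon adapt, so averaging the whole block probably understates the first disruption. Whether the averaging covers space or time, it pays to look separately where the effect is concentrated. Now consider your project.

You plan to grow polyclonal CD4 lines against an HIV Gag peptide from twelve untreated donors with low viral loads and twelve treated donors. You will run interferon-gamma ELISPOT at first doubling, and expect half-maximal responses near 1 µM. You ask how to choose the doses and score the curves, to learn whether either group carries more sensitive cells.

Each well adds up the spots of many clones. Any highly sensitive ones correspond to the bright patch or the first few trials, and the half-maximal concentration, EC50, to the overall average. If a tenth of the cells had their midpoint at 1 nM and the rest at 1 µM, EC50 would fall only to 0.8 µM. You would call the groups alike.

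You cannot draw a box around those cells, but you can dilute the peptide until only they respond. A high-avidity minority that EC50 misses appears as a low-dose tail. Use 10,000, 3,000, 1,000, 300, 100, 30, 10, 1, 0.1 and 0.01 nM, with about 30,000 cells per well in duplicate and several no-peptide wells. Decide now to compare the lowest concentration giving at least twice background, before subtraction. Because a bigger response also lowers that endpoint, check that the tail remains after scaling each curve to its maximum.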